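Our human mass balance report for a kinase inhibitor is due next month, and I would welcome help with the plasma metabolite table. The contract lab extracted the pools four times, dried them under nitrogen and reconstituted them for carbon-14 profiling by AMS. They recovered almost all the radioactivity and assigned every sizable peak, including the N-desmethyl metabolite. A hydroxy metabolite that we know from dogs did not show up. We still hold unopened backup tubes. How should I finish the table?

The hydroxy entry needs one more experiment. Hydroxylation alongside N-demethylation raises the possibility of an N-hydroxymethyl compound, which can release formaldehyde during prolonged preparation. Its radioactivity would then be fully recovered under the N-desmethyl peak, giving just the tidy profile you describe.

First, choose backup tubes across the pooling window. Give each a single cold acetonitrile precipitation and inject the supernatant promptly, without drying, for high-resolution LC-MS. Include the contractor's extract in that run.

Next, search for all your known metabolites, especially at +15.995 and −14.016 Da from parent. Check retention and fragment spectra, and normalize each signal to parent. A hydroxy signal that vanishes with full processing points to a preparation loss. You can test for conversion by taking spiked blank plasma through each procedure.

Finally, fill in the table. If only the backups contain the metabolite, enter "circulating, not quantified" and footnote the N-desmethyl value as possibly covering both compounds. If neither preparation contains it, show that it survives storage and handling before concluding that its circulating level is below detection.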